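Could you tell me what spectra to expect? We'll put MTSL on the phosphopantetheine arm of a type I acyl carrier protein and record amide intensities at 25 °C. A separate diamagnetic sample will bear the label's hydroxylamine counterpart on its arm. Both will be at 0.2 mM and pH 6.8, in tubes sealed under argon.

Whenever a control carries a different compound, I ask whether the difference gives it something new to stick with. In cilia, a mutant kinase can pile up at the tip with one fluorescent tag and not another, possibly because the first self-associates.

On your kind of arm, the acetylated analogue ATSL can split reference peaks, probably because its head group docks on the protein, and the resulting ratios exaggerate distances. But your reference has no acetyl group. The hydroxylamine is simply reduced MTSL, one hydrogen atom away from the radical, so the altered head group behind that problem is absent.

Go ahead with your pair. Expect single reference peaks close to the holo positions. In the paramagnetic spectrum, amides near the label should weaken, and those it approaches within roughly 10 Å may vanish.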